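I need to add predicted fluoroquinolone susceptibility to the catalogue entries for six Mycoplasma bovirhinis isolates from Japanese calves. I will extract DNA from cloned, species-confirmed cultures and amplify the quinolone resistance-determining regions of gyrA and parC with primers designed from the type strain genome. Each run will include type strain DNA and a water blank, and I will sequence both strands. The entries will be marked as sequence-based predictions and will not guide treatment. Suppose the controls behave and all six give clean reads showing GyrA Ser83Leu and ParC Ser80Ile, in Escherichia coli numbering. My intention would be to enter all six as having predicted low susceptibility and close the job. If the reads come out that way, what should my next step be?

These two substitutions sit at the positions that matter most for fluoroquinolone binding. The serines in gyrase and topoisomerase IV help anchor the drug through a bridge of water and magnesium, and leucine and isoleucine cannot make the same contact. Changing one enzyme can leave the other vulnerable, but changing both generally raises the inhibitory concentration substantially. The mechanism is conserved across many bacteria, including mycoplasmas, so I have good grounds for applying it here.

Should six identical results make me suspect contamination? Stray amplicon in the reagents should appear in the water blank, and a trace would struggle to outcompete the abundant DNA from a culture without leaving mixed peaks. Contamination from the type strain would give its own sequence. Identical substitutions are also unsurprising, since drug selection repeatedly favours these sites and related strains spread among calves. The isolates might belong to one lineage, but each catalogue entry would still be correct.

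I could misidentify a residue by confusing numbering systems, or mistake the species' normal sequence for a mutation. However, the positions are expressed in E. coli numbering, and the type strain sequenced alongside supplies the comparison within the species. Cloned, species-confirmed cultures and clean reads on both strands leave little room for mixtures or miscalled bases. Changes elsewhere in the genome might raise resistance further, but they are very unlikely to restore susceptibility when both targets are altered.

What I cannot get from these sequences is an exact inhibitory concentration for any particular drug, or a forecast of clinical response. Broth testing would supply the former, at the cost of further culture work on a fastidious organism. My entries claim neither, since they are marked as predictions and will not guide treatment, and I think it very unlikely that testing would reverse their direction.

I would enter all six as having predicted low fluoroquinolone susceptibility, with the two substitutions and the numbering convention as the stated basis, and close the job.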